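A hasty observer would conclude that GYY4137, a hydrogen sulfide donor, abolishes superoxide in nematodes, since animals given it together with the indicator MitoSOX Red are nearly dark. The likelier explanation is that the compound suppresses the indicator, by an unidentified reaction. In general, a test substance that acts on the detection system produces an apparent effect on the target.

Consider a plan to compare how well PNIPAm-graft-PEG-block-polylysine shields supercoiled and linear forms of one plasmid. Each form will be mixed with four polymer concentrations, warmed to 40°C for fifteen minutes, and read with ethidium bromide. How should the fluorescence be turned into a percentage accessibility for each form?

The polymer, like the donor, is in contact with the indicator, and darkness is again the sign of success. Light lost through direct interference would exaggerate the shielding of both forms. Such a loss does occur with these copolymers, provisionally about 25% in DNA-free solution.

Each concentration therefore needs a polymer-plus-dye blank, warmed and read with the samples. Take illustrative readings of 300 for dye alone, 1,100 for free DNA and 300 for a polyplex. Subtracting dye alone gives zero accessibility. If the matched blank reads 225, the proper calculation is 100 × (300 − 225)/(1,100 − 300), or about 9%. The denominator keeps the dye-only blank because free DNA contains no polymer. Repeat this calculation at every concentration, giving each plasmid form its own free DNA reference.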